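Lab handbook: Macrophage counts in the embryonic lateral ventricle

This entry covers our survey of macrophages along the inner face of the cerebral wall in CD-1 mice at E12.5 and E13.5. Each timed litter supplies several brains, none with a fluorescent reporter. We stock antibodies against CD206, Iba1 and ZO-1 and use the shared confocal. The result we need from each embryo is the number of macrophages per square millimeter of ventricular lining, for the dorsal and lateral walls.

Cover every cut slice with fresh agarose before you stain it. These cells cling to an open surface with no tissue around them. In slide-mounted cryosections they detach and pile up on the glass, and bare floating slices lose them in patches that no single correction factor can repair.

1. Stage the embryos carefully, because surface density is much higher at E12.5 than at E13.5.
2. Fix the brains, starting with 4% paraformaldehyde. Settle fixation, gel strength and incubation times in a pilot, since our values come from general practice.
3. Embed each brain in 2–3% low-melting agarose near 37°C. Leave the ventricles unopened so that the lining stays sheltered.
4. Cut vibratome slices about 500 µm thick, which leaves plenty of surface far from the blade.
5. **Embed each slice again by gently dropping agarose onto it, with as few transfers and rinses as possible beforehand.** This step matters most. The first gel only surrounded the brain, and cutting has now opened the lumen to every wash.
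6. Lay a coverslip on top, let the gel set, and remove the coverslip. This leaves a flat face for imaging.
7. Stain within the gel, trying one to three days per antibody incubation. CD206 labels the macrophages, ZO-1 traces the surface, and Iba1 stands in for a reporter.
8. Take confocal stacks away from the cut faces. Plot signal against depth and use only the evenly labeled range, since poor penetration mimics low density.
9. Divide attached cells by surface area. Record unattached luminal cells separately, and express any counts within the wall per volume.
10. Look for bare patches, clumps and cells on the glass, which suggest displacement.

Expect densities near those in life, but the supporting evidence is thin, and Iba1-based counting needs its own check. Obtain some reporter embryos, image their slices before and after staining, and confirm that the cells stay put and that Iba1 finds them.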